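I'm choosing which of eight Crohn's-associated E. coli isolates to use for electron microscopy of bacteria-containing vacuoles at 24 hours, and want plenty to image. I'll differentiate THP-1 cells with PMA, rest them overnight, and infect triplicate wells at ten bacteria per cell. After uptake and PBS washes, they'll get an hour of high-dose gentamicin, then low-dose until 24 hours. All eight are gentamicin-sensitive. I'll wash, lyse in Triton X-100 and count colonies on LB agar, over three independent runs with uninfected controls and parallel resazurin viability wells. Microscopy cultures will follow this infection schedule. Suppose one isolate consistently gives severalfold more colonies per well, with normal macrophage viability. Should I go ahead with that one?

What matters for the microscopy is how many bacteria sit inside intact macrophages at 24 hours, and colonies per well measure something close to that. A higher count could reflect greater uptake, better survival or faster replication. An early time point would help separate these, but any of them supplies more bacteria to image under the same infection schedule.

Could the extra colonies come from outside the cells? E. coli can double in roughly half an hour, so unchecked growth would swamp the intracellular count. However, all eight isolates are sensitive, gentamicin remains present throughout, and the wells are washed before lysis. Some gentamicin may enter vacuoles overnight, but the low dose limits this, and the microscopy cultures will have the same exposure.

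I also wonder about macrophage loss, since a damaging isolate can score low by exposing itself to the antibiotic. That would make it a poor imaging candidate anyway, and the winner leaves viability normal. Differences in Triton tolerance seem unlikely to explain a consistent severalfold gap, because E. coli generally withstands brief exposure.

Then there is how little a thin section samples. A 70 nm slice through a cell roughly 15 µm across might intersect a tenth of its micron-sized bacteria. At five bacteria per cell, I would expect about one bacterial profile per two cell profiles, compared with one per ten at a fivefold lower burden. Both are searchable on a grid carrying hundreds of cells, but the higher burden saves considerable time. Clustering could mean fewer, fuller vacuoles, although those would still be useful, and nothing here suggests a lower-count isolate would do better.

I would go ahead with that isolate as planned. I'm fairly confident it carries the lowest risk of sparse images, because the screen measures bacterial load under the conditions the microscopy will use.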